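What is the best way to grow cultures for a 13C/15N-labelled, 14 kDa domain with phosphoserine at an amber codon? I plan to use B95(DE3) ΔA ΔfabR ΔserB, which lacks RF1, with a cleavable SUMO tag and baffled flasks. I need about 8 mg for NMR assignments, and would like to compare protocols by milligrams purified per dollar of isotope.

Best answer: Your score counts the end product regardless of how it was made. Wherever a second mechanism can make something that passes for it, pushing for more signal may favour that mechanism. Lidocaine releases a peptide from mouse nerves through two ion channels, but at high doses even nerves without those channels release it, by another route.

Your second mechanism is near-cognate tRNAs. With no release factor 1 to stop the ribosome, they insert ordinary amino acids where phosphoserine belongs. The usual economy of moving dense cells into labelled minimal medium and expressing cool could win your comparison while leaving up to 90% of the protein unphosphorylated.

What works in this host is sparse, warm growth. Grow a non-inducing starter overnight, then dilute it 1:100 straight into complete labelled medium, such as Celtone complete, using 100 mL per 500 mL flask. Add 1 mM IPTG at OD600 0.6–0.8 and stay at 37°C. About 80–90% phosphorylation is a reasonable hope, though evidence across sites is thin. First pilot 25, 30 and 37°C without label, and rank conditions by the shifted fraction on a Phos-tag gel, with yield second.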